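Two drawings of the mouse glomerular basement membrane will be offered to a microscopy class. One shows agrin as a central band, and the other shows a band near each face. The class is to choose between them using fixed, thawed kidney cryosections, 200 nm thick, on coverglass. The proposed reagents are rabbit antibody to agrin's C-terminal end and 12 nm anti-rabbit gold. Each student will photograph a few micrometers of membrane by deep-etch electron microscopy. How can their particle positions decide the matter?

Let a band contain a agrin sites per micrometer, and let e be the average number of particles delivered per site. A length L then yields an expected aeL specific particles. If particles arrive independently, the chance that a real band gets none is exp(−aeL). When e is tiny, even a protein-rich band can vanish.

That is the position with the proposed reagents. In mouse kidney cryosections they label this membrane very sparsely, while fluorescence detects its agrin without difficulty. The class must therefore improve e, which is done by placing an unconjugated bridging antibody between primary and gold.

The primary is rabbit, so use goat anti-rabbit IgG as the bridge. The gold must then be anti-goat. This in turn rules out goat serum and favors IgG-free bovine serum albumin (BSA), since anti-goat antibodies can also bind bovine IgG. The procedure runs at room temperature apart from the overnight steps.

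1. Treat sections with 4% paraformaldehyde for 20 minutes. Wash, then quench with 50 mM glycine in phosphate-buffered saline (PBS).
2. Leave them in 2% BSA/PBS overnight at 4°C.
3. Add primary in the same blocker for another night at 4°C. Wash three times in PBS, allowing 20 minutes each.
4. Try the bridge for two to three hours at the concentration used for a fluorescent secondary, titrating in later runs. Repeat the washes.
5. Add 12 nm anti-goat gold at 1:15 in blocker for two hours.
6. After three washes of 10 minutes, fix with 2% glutaraldehyde and prepare deep-etch replicas.

The factor by which e rises is not established, so choose L from actual counts against a no-primary control. Antibody dimensions suggest an added offset of up to roughly 10–15 nm, too much for separating positions 10–20 nm apart. The two layers that bridging reveals lie about 135 nm apart and remain distinct. Have the class plot bridged particle positions across the membrane and choose the drawing from that profile.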